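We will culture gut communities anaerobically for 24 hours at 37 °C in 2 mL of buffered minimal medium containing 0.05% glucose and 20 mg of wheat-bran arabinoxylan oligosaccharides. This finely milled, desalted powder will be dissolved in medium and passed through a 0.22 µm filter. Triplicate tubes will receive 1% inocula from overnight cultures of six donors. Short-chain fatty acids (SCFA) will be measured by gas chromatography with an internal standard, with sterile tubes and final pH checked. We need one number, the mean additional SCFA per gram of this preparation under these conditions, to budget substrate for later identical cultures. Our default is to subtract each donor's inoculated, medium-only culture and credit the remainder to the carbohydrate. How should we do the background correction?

The quantity sought is the extra SCFA caused by adding this preparation, so the issue is whether a medium-only culture fairly represents what would happen without it. It shares the donor, glucose and inoculum carry-over, which is the right starting point.

One concern is that a well-fed community may use the background nutrients differently. Each tube contains only 1 mg of glucose, however, against 20 mg of preparation. That glucose should yield roughly 10 µmol of SCFA, compared with perhaps 100 to 200 µmol from well-fermented oligosaccharides, and the 20 µL inoculum should carry in only a few micromoles. Even a sizeable change in background metabolism would be small, and it would properly count as an effect of adding the substrate.

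The powder could also contribute acetate directly, or through microbial release of acetyl groups. Desalting should limit free acetate and the sterile tubes provide a check, while acetate released during culture belongs in a practical yield. Filtration might remove part of an insoluble bran fibre, but dissolved oligosaccharides should pass through. Any minor loss would recur in later cultures and is covered by using the weighed mass as the denominator.

Acidification is more plausible, since SCFA could reach 50 to 100 mM and slow fermentation. That would matter when extrapolating to other doses or buffers, but the later cultures are identical, and final pH is being recorded. None of these concerns calls for a different blank.

The default correction is appropriate and should go ahead. For each donor, subtract the mean medium-only SCFA concentration from the mean supplemented concentration, multiply by the 2 mL volume and divide by 0.020 g. Average the six donor values, with uncertainty calculated across donors, and budget from that figure as net additional SCFA per gram of preparation.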